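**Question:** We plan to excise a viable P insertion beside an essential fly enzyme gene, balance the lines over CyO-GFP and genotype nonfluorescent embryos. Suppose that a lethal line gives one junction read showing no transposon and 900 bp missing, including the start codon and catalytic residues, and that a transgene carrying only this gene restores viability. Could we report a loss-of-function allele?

**Best answer:** One read covers little of a repaired chromosome, and repair probably can leave errors away from the join. This misleads people when they take a normal junction to mean a normal gene. An apparently precise P excision may conceal an indel of a few bases 1–2 kb away, so such lines need the whole gene and flanks compared with the parent.

Your junction, however, would reveal a deletion that already explains the phenotype. An enzyme missing its catalytic residues cannot work, and the rescue ties the lethality to that gene. Ordinary breakpoint sequencing and rescue are enough here. Report the allele, with its breakpoints and the rescue result.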